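Seeing a leaf die with a supposedly signal-blind version of the enzyme ThsA, you might decide that the enzyme's activity had nothing to do with it. You would be wrong. Mutations in its sensor pocket can unleash its destruction of the metabolite NAD+, possibly because the sensor normally restrains it.

A quieter surprise comes from enzymes that charge transfer RNA with isoleucine. Knock out proofreading, and charging itself may slow, for reasons still unknown. Compare the mutant on one amino acid with wild type on another, and that slowness masquerades as a preference between amino acids.

These cases needn't share a mechanism. In both, a control has changed in a respect that nobody meant to touch.

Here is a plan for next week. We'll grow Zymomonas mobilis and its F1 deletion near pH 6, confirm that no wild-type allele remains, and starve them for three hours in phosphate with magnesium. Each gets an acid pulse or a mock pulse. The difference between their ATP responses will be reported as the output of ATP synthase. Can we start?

Ask what we're counting on to stay untouched. For ThsA it was resting activity, and for the charging enzyme it was speed. For us it is the cell's ability to make ATP by other means. Our error would resemble the second case, a hidden loss that widens the difference, with no dead leaf to warn us.

That loss is real: starved F1-deletion cells make ATP poorly from glucose. Meanwhile, cells lacking the FO proton channel use glucose normally, and acid still raises their ATP somewhat. Both behaviours await explanation, but a flat F1 trace plainly can't prove that the synthase made it all.

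Before starting, then, add the FO deletion, and add a 5 mM glucose control for every starved strain. Look at those tubes first. A mutant well below wild type is disqualified as a blank. With one that keeps pace, subtract its mock-corrected acid response, and report the difference as a provisional estimate of ATP requiring intact synthase.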